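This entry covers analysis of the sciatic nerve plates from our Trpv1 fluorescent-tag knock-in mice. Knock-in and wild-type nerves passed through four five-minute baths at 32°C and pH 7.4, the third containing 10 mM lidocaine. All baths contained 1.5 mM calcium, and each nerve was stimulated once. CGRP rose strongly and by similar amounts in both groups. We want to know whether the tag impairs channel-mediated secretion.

1. Read the lidocaine concentration from the run sheet. Matching genotypes can mislead at 30 mM, where wild-type release drops and channel-independent release, partly supported by stored calcium, hides defects. These nerves received 10 mM, so that problem does not apply. Continue with the ordinary analysis.

2. Convert the ELISA readings to CGRP concentrations and subtract bath two from bath three for every nerve. This separates the evoked response from resting secretion.

3. Compare the groups with a Mann–Whitney test, which does not require normally distributed values. Plot individual nerves and give the estimated difference with a confidence interval, so that readers can judge the precision.

4. Take the similarity at face value. Under these conditions, a nonfunctional TRPV1 would have removed over 90% of the response. Strong knock-in release therefore shows that the tagged channel supports secretion.

5. If the analysis confirms the similarity, report no detectable impairment, noting that a modest defect could lie within the interval. There is no need to repeat the run at another concentration.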